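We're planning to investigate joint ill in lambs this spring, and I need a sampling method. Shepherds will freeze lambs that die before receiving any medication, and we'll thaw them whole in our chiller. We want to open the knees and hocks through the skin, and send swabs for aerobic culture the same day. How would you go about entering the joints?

Antibiotic residues often spoil this kind of survey, but unmedicated lambs remove that difficulty.

Your harder problem is having to cut through a dense, contaminated coat. A treatment that touches only the outside of a rough surface can leave live organisms deeper down, ready to be picked up on the way through. That is probably why a quick flaming leaves so many mixed cultures from thawed piglets' joints. I suspect that fleece would do likewise, giving you skin and bedding bacteria that obscure the real infection, though I can't say how often.

I would borrow the piglet method, which itself rests on slender evidence. Remove dirt, apply 70% alcohol, and let it evaporate completely, remembering that wool holds liquid. Take the bottle and wipes away before flaming for 2–4 seconds, then use a fresh blade and keep the swab clear of the cut. Substantial contamination remains even in piglets, so sample a normal-looking opposite joint first. In your first batch, compare flame alone with alcohol plus flame on paired normal-looking joints. If the alcohol helps in lambs, that side should give fewer mixed cultures.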